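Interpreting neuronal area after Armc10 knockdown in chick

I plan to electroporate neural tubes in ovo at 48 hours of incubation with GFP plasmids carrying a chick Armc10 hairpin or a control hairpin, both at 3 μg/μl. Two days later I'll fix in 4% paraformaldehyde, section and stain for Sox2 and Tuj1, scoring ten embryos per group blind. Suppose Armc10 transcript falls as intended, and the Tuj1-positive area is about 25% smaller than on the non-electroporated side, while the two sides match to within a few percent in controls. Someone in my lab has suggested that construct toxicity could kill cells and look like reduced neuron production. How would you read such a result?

Let's put sizes on the toxicity idea. Electroporation is mosaic, so suppose roughly half the cells on the treated side take up plasmid. To lose 25% of the Tuj1 area through killing alone, we would need to lose about half of the neurons those cells would have supplied. That is substantial damage.

Pulses, DNA at 3 μg/μl, GFP and hairpin expression can all harm cells. But our control embryos receive the same pulses, the same DNA concentration and a hairpin loading the same processing machinery, and their two sides match within a few percent. So we have a few percent at most from the procedure, against 25% to explain. General toxicity falls short by roughly five- to tenfold.

Does the timing work? We electroporate near the start of spinal neurogenesis and allow 48 hours. With cell cycles of roughly 10 to 16 hours, that covers three or four divisions, and most of the neurons we score differentiate within that window. Even allowing half a day or more for knockdown, there is time for a deficit of this size. Plasmid dilution and untransfected cells would tend to shrink it.

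What remains is something particular to the Armc10 hairpin, either an off-target effect or death caused by losing Armc10 itself. The control cannot exclude those, although nothing described points to them. A second hairpin or a resistant rescue construct would confirm specificity, and cleaved caspase-3 staining at about 24 and 48 hours would address survival.

We would read the result as a real reduction in the neuronal compartment following Armc10 knockdown, most likely reflecting reduced neuron production, with general construct toxicity answered by the matched control. The Sox2 sections help us refine that: a preserved or enlarged progenitor zone suggests delayed differentiation, whereas a smaller one suggests fewer progenitors, through reduced proliferation or survival.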